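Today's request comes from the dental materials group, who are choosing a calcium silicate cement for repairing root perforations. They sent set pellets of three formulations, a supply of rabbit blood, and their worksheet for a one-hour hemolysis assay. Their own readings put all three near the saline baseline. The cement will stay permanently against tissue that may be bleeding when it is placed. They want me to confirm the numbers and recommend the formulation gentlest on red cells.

Most people would repeat the worksheet with more replicates and declare a tie. That would only give me a sharper picture of the first hour. These cements keep releasing calcium and hydroxide after setting, so one might destroy a sizable share of the cells by tomorrow while another leaves them intact. I need a full day's exposure as well.

I'll lay out two racks, one for 1 hour and one for 24, with triplicates of each cement and, if possible, blood from several rabbits. Racks for 3 and 8 hours can follow if the group cares about onset. Above all, every rack gets its own saline negative, water-lysed positive and cell-free cement blanks, since the cells will weaken and the pellets may crumble.

My provisional loading is 90 mg of cement per 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline, the same throughout. After incubation at 37 °C, I'll pellet the cells and respin the liquid to remove grit. My value A will be the 541 nm reading minus the 700 nm reading, with the matching blank taken off. Percent lysis is then 100 × (A_cement − A_negative)/(A_positive − A_negative), all from one rack.

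What could fool me? If the overnight saline tubes turn red, I need fresher cells. If every cement lyses nearly everything, I'll lower the mass or compare at an intermediate time. I'll measure pH in the supernatants and hold spare pellets in diluted lysate for 24 hours, because a cement that binds or destroys hemoglobin would look falsely gentle.

I'll send both sets of numbers and rank on the 24-hour set, noting that the customary limits of under 2% for non-hemolytic and over 5% for hemolytic belong to short tests. I'm extrapolating from sparse evidence on bone scaffolds, so the cements may yet tie. Any late lysis will need follow-up, as my tubes have neither plasma nor fluid turnover and probably overstate what a patient would experience.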